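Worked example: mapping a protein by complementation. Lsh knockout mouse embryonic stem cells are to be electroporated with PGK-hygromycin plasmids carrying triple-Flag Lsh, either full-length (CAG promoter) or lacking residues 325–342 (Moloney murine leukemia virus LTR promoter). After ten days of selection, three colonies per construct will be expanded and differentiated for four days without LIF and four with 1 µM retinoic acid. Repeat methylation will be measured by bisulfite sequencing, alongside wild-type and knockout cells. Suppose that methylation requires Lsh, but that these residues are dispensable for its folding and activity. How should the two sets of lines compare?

The deletion protein would restore methylation if the cells made it, but the two constructs use different promoters. CAG is strongly active in embryonic stem cells, whereas the Moloney LTR works poorly in them and is efficiently silenced. Hygromycin selection does not prevent this, because resistance comes from the separate PGK promoter. Colonies can therefore survive while making little or no Lsh.

Differentiation is unlikely to repair the problem, since an LTR silenced in stem cells generally stays off in their descendants. An occasional integration site may permit expression, but three colonies give little assurance of finding one.

The full-length lines should therefore regain repeat methylation towards wild-type levels, while the deletion lines will probably remain close to the knockout, falsely suggesting that residues 325–342 are essential. Both proteins should be expressed from CAG, with clones matched by anti-Flag immunoblot before and after differentiation. Compared in that way, the two sets should rescue equally well.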